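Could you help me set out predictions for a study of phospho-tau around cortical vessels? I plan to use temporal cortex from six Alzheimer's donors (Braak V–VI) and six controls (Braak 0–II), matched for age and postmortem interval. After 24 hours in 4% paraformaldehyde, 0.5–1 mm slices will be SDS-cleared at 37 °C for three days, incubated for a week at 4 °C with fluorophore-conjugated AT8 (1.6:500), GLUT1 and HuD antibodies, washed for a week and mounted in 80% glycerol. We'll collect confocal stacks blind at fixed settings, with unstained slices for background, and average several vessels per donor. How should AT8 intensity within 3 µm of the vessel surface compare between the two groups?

If I imagine this comparison misleading me despite clean controls, I first suspect antibody penetration, which unstained slices cannot reveal. Dilute AT8 entering a thick slice in the cold could be consumed by abundant superficial tau, leaving Alzheimer's slices dim in the middle. Good GLUT1 staining wouldn't exclude that. However, erasing the group difference would require sampling mostly unlabelled tissue. After clearing and a week of incubation, I think an underestimate at depth is much likelier, and plotting AT8 against depth in the existing stacks would show it.

Working further back, I wonder whether SDS could remove the target. Some soluble tau may escape, but fixed, aggregated tau should largely survive at 37 °C. The loss would have to be nearly complete to make Braak V–VI cortex resemble Braak 0–II cortex, which is implausible.

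Finally, I consider what lies inside a 3 µm shell. It includes neighbouring neuropil, which in advanced Alzheimer's disease is rich in AT8-positive threads. These could supply much of the signal without any special affinity for vessels. They are still phospho-tau within the distance you specified, so the prediction holds. Only a further claim of vascular enrichment would require comparison with more distant shells in the same layer.

I predict clearly higher background-subtracted AT8 intensity within 3 µm of vessels in the Alzheimer's donors, plausibly severalfold as a rough estimate. Controls should lie near background because temporal neocortex is largely spared at Braak 0–II, which also makes the absolute difference more stable than a ratio. I expect patchy signal and considerable variation among Alzheimer's vessels, but donor averages taken at comparable depths and cortical layers should separate well.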